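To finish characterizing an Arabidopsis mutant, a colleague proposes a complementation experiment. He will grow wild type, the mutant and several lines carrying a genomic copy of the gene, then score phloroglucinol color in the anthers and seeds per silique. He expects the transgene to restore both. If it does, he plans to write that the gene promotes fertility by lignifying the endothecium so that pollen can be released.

Examine anther opening and pollen condition in every genotype before writing that conclusion. A gene can affect staining and fertility independently, so rescuing both does not show that one explains the other. In the pleiotropic Col-0 null cand1-3, anthers lose almost all phloroglucinol color but keep roughly normal lignin autofluorescence and open normally. They release little pollen because most grains abort. Since the reagent mainly detects coniferaldehyde residues, altered lignin composition is the likely reason for the pallor. Some secondary wall mutants really do stay shut for lack of lignification, so his mutant needs its own diagnosis.

1. Use at least three biological replicates each of wild type, mutant and rescued lines.
2. Prepare toluidine blue sections at anther stages 11, 12 and 13. Keep all three, because pollen numbers can fall after looking normal at 11. The septum is normally open at 12 and the stomium at 13. Score opening at 13, bearing in mind that a freshly opened flower can contain either stage.
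3. Treat intact anthers with Alexander stain and read them together with the sections. This is the deciding comparison. Open anthers with green, collapsed grains indicate abortion. Closed anthers with purple grains indicate failed dehiscence, and closed anthers with collapsed grains indicate both.
4. Check surviving grains for the normal three nuclei with DAPI, and test their germination in vitro.
5. Clear anthers and image the endothecium by confocal microscopy, exciting at 405 nm and collecting at 420–530 nm with identical settings throughout. Judging by eye can miss a moderate lignin loss, and establishing amount or composition requires chemical analysis.
6. Put wild-type pollen on mutant and wild-type pistils. Failure to set seed only on the mutant reveals an additional female defect. Cross heterozygotes with wild type in both directions, taking significantly fewer than half heterozygous progeny as evidence of a gametophytic defect.

He should go ahead with the rescue, describe weak staining as altered lignin content or composition, and claim a role in opening only if mutant anthers remain closed at stage 13.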